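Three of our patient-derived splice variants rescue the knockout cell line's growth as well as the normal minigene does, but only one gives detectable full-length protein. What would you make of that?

Most likely the other two make a little functional protein, enough for growth but below your blot's detection limit. Splice variants are often leaky, and an overexpressed minigene can saturate rescue, so equal growth doesn't establish that they are benign.

There are two other explanations worth checking:

- They may make a functional shorter or altered isoform that lacks your antibody's epitope. Look across the whole blot and try an antibody to another region, or a terminal tag.
- Growth may be independent of the construct, through adaptation or contaminating wild-type cells. Confirm the knockout genotype in the rescued cultures, and check that empty vector and a definite null fail to rescue in parallel.

I'd start with RT-PCR across the affected exons, using a vector-specific primer, and sequence the products. Some correctly spliced RNA supports leakiness, whereas a dominant in-frame product suggests an active isoform, which you can test by expressing its cDNA alone. A gel can also miss enough RNA to support growth, so quantify the correct product by exon-junction qPCR, normalized to another transcript from the vector. Also blot a dilution series of the normal minigene lysate. If you lose the band at 10%, then undetectable only means below about 10%, and immunoprecipitation may reveal it.

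To rank the variants, repeat the rescue near endogenous expression, using a weak or inducible promoter, and measure growth rates. Keep the stronger constructs for gels and blots, since expression low enough to separate growth may leave even the normal minigene's product undetectable. Patient RNA, if available, is the best check that the minigene reflects their splicing.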